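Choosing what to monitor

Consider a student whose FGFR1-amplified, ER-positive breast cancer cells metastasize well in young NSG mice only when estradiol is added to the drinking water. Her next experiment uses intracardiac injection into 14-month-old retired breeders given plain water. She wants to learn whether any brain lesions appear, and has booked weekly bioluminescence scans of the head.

She should scan the body too, and expect tumors there in most or all animals. An estradiol requirement observed in young mice need not hold in old ones, which can support brain and extracranial metastases unsupplemented, even after ovariectomy. She should quantify the two regions separately, confirm involved organs at necropsy, and set humane endpoints for systemic burden before injecting, since it may cut short the months that brain lesions need. Few lines have been examined this way, so a pilot in equally old mice should set her planning rates.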